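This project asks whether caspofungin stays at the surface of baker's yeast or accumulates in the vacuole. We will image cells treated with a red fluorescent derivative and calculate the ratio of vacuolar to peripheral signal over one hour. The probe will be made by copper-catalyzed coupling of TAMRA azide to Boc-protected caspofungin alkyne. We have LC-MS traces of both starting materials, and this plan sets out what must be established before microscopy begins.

Metal-binding peptides can resist coupling despite Boc protection, probably because the rest of the molecule sequesters copper. Copper and ascorbate alone could thus leave us with no probe to image. Our first reaction will contain copper(I) iodide premixed with 2,2′-bipyridine, provisionally at 0.2 equivalents each. Since reports are sparse and inconsistent, a small reaction lacking bipyridine will test its value here. We will proceed to deprotection, purification and imaging only after LC-MS shows a dye-absorbing peptide peak at the summed mass of the reactants.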